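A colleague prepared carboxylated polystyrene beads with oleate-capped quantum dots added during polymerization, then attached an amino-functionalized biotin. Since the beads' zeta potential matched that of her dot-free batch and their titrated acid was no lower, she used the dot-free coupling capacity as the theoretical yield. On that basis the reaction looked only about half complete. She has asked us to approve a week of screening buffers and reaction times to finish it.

The reaction may already be complete, because the denominator is doubtful. These dots gather at the surface and probably block carboxyls. Adding them during polymerization can cost roughly a third of capacity or more without lowering titration or shifting zeta potential. The size of the loss is poorly established, so she should measure it before screening.

She should activate replicate 5 mg portions of both unconjugated batches with excess EDC/sulfo-NHS (MES, pH 5, one hour), including no-EDC controls. Next comes overnight coupling of the cleavable reporter N-APPA in phosphate at pH 8, at increasing doses to confirm saturation. After washing, she should cleave with 4 mM TCEP for 45 minutes, pellet, wash twice and read the pooled supernatants at 343 nm. Capacity in nmol/mg equals 10⁶AV/(8,000lm), for corrected absorbance A, volume V in mL, path l in cm and mass m in mg.

She can then divide bound biotin by the loaded beads' own capacity. Screening is worthwhile only if a substantial gap remains.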